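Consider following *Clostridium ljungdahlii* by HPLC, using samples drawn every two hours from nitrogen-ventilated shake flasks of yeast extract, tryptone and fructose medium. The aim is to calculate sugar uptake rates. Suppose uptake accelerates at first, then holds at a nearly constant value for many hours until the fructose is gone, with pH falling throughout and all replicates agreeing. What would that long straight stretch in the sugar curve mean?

Most people would first add buffer, reasoning that acid has slowed the cells. But pH falls in a well-supplied fermentation too, so its fall cannot identify the limit.

Start from the sugar balance, −dS/dt = qX, where S is fructose, X is biomass and q is uptake per unit biomass. In unrestricted growth, q is steady and X = X₀exp(µt), so the sugar curve keeps steepening. A straight stretch means that qX has stopped rising with sugar still available. HPLC is showing the same plateau that a CO₂ measurement would, and for this organism in this medium the cause is too little available iron.

Supplying iron should therefore restore the steepening. Divide one growing preculture into duplicates with and without 20 µM iron(II), using 8 mg/L ammonium iron(II) sulfate hexahydrate, and track sugar, OD and pH. For DSM 13528 at 37°C with 5 g/L fructose and no pH control, expect the plateau to vanish and batch time to roughly halve. Confirm the response with iron(II) chloride, then calculate maximum uptake from the supplemented flasks.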